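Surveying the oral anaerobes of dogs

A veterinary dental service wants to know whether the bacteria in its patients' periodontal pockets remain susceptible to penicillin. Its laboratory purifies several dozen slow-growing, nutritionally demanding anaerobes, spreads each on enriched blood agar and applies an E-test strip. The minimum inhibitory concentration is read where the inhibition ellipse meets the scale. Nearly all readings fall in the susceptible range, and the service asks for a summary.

Begin by retesting the apparently susceptible isolates with reference agar dilution, keeping the breakpoint unchanged. In demanding anaerobes, penicillin strips tend to read low, so resistant organisms can pass as susceptible. Perhaps half may escape notice, although that amount is poorly established and varies with the genus. Your paired readings will show how much it matters locally.

Checking just the resistant isolates cannot recover those overlooked, and a confidence interval describes only sampling error. Confirm both groups and summarize the agar dilution results. Until then, tell the service that resistance is probably more frequent than the strips suggest.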